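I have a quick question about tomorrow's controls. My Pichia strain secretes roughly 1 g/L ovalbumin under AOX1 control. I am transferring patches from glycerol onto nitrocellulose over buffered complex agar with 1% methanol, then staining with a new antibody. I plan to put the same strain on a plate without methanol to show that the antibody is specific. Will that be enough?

No, add an empty-vector strain as your negative control and process it identically. A producer this strong may stain as darkly at 0% as at 1%, probably because low uninduced output accumulates on the membrane and saturates the stain. A dark methanol-free patch would therefore not show that your antibody is nonspecific. Evidence for this behavior is sparse, so check it with your 0% plate incubated away from methanol vapor. If both producer patches are dark and the empty vector is clean, that supports specificity, but does not establish equal expression.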